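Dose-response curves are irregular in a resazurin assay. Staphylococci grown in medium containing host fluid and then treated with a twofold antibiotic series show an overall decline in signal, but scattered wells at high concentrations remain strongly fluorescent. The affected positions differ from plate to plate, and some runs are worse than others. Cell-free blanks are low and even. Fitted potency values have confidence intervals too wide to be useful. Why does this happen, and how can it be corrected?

The likeliest cause is bacterial aggregation. Staphylococci, especially S. aureus, bind fibrinogen and other proteins in host fluid and form clumps that tolerate antibiotics. Pipetting a clumped culture distributes these unevenly, so a well that receives a large one stays bright even at high concentrations. That fits the shifting positions and clean blanks.

To check, examine the inoculum and bright wells under a microscope. Then split one culture and run half as usual and half after dispersal with trypsin or proteinase K (try 100 µg/ml proteinase K for 30 minutes at 37°C), followed by washing and vortexing. Confirm by plating that the treatment preserves viability. If the scatter disappears, clumping is responsible.

For routine potency testing, grow the inoculum in plain broth and add it last, at about 5 × 10^5 CFU/ml final, to wells already containing fluid and drug. If tolerance of aggregates is what you want to measure, dispense dispersed cells and let them aggregate in each well to a chosen size before dosing. In shaken synovial fluid, S. aureus at 10^5 CFU/ml forms 5 to 30 µm aggregates in about 6 hours and visible clumps by about 9. Timing varies between labs and can be much faster, so check your strain and medium by microscopy, then fix the time. Size may affect killing, so test both before generalising about potency. Keep the fluid lot, culture age and shaking constant, since all affect clump size.

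If bright wells persist with an even inoculum, streak them and retest the MIC. A raised MIC suggests resistant mutants, particularly with rifampicin or fusidic acid, and a lower inoculum makes these rarer. A different organism indicates contamination and calls for fresh stocks. The same strain with an unchanged MIC suggests clumps reforming, splashes or missed doses, so inspect the wells again and review dispensing.

Use at least four replicate wells and three independent cultures, and read while the untreated signal is still rising linearly, because resorufin is eventually reduced to a nonfluorescent product. Area scanning helps, as a clump under the beam distorts a single reading. Fit with robust regression rather than deleting bright wells. If the curves remain unusable, disperse the entire contents of each well and count colonies.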